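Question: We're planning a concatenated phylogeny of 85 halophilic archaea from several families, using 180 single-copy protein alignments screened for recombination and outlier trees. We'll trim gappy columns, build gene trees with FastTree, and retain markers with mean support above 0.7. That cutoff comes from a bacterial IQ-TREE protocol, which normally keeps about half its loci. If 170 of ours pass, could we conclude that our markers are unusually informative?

Best answer: You would be comparing pass rates after changing both the material and the way it is scored. Whenever those change together, a more lenient scorer looks just like better material. Putting the scores on a common range doesn't separate the two explanations.

For DNA loci from closely related bacteria, FastTree's SH-like supports are much higher than IQ-TREE's SH-aLRT supports, enough for a 0.7 cutoff to let nearly everything through. The reason is probably that FastTree's fixed model fits less well, though its treatment of identical sequences and very short branches may contribute. The evidence is narrow, and the gap could differ for proteins spanning several families. Still, I would suspect that you were crediting your markers with something the software had done.

So 170 passes wouldn't establish your claim, since the change of program may have all but switched the filter off. To find out, run about 50 representative alignments through `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Average each tree's internal supports with the zeros left in, and divide by 100. If nearly all still exceed 0.7, your markers do meet the protocol's standard. If many drop below it, score all 180 this way and select on the IQ-TREE values.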